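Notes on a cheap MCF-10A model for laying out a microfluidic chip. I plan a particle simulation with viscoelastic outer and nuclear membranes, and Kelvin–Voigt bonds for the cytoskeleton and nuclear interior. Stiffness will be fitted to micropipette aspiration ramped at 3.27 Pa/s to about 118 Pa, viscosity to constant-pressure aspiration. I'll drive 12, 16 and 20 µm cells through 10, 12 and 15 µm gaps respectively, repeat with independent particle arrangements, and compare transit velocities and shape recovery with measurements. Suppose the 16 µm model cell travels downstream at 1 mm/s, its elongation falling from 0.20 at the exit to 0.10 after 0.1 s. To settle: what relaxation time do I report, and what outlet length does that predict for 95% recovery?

My first question is whether Kelvin–Voigt bonds distort this recovery. They cannot deform instantly or relax stress at fixed strain, which would matter for sudden loading or a long hold in the gap. Here, though, I am measuring a moving cell's return to shape after unloading, which is what a spring and dashpot in parallel describe. I also fit viscosity separately from stiffness, and my comparison with measured transit and recovery would expose a substantial mismatch. I see no reason to change the bonds.

Could the membranes, nucleus and cytoskeleton recover at different rates? They could, and two points cannot establish a single exponential. A slow component would need to carry more than about 5% of the initial elongation to extend the outlet greatly. Nothing here indicates one, and I can read the tail directly from the same simulation.

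Taking elongation as zero at rest, it halves in 0.1 s, so τ = 0.1/ln 2 = 0.144 s. Recovery by 95% means reaching 0.01, which takes τ ln 20 = 0.43 s. I'll report an effective relaxation time of about 0.14 s for the 16 µm model cell, predicting an outlet length of about 0.43 mm at 1 mm/s.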